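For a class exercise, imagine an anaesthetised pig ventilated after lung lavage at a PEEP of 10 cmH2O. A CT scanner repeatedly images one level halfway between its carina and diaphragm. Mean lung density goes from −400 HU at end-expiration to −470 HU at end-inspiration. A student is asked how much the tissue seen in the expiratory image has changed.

1. Why might −70 HU mislead?

Inspiration carries cranial tissue into view. Here, pig lung grows denser towards the hila, so motion hides some of the fall, making it conservative.

2. What is the estimate if density rises cranially by a typical 3 HU/mm and tissue moves 2 mm caudally?

Subtract gradient times displacement from the observed change: −70 − 3 × 2 = −76 HU.

3. What needs checking?

Laboratories disagree about the gradient, so measure it in adjacent slices during ventilation. Test the still unvalidated correction against tissue tracked in volume scans.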